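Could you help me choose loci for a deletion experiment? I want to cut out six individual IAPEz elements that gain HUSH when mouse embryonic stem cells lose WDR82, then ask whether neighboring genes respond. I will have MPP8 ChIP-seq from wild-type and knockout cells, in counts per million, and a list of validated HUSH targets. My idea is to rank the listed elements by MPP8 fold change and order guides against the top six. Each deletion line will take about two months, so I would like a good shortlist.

That ranking could hand you six elements that are losing HUSH. In WDR82-knockout mouse embryonic stem cells, the shared subunit MPP8 gains signal, relative to total reads, at HUSH-bound IAPEz elements, while the defining subunit TASOR binds less. Your validated list won't screen them out, because they really are targets.

Build the shortlist this way.

1. Profile TASOR as well as MPP8 in wild-type and knockout cells. An endogenous tag gets around the unreliable TASOR antibodies.
2. Take as targets the elements carrying both proteins in wild-type cells.
3. Rank them by the change in TASOR, keeping LTRs apart from LINE-1 elements.
4. Test your candidates by TASOR and MPP8 ChIP-qPCR on the same chromatin, with locus-specific primers, comparing genotypes as percent input. Where TASOR drops and MPP8 stays level or climbs, MPP8 is giving the wrong answer about HUSH.

Expect TASOR loss at these elements, and be ready to recast the project around that. Your MPP8 files alone cannot assign HUSH status to LTRs or TRIM28-bound sites, so hold the guide order until you have the TASOR comparison.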